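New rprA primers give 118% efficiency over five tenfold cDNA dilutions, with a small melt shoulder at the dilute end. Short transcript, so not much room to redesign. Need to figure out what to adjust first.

Adjust the dilution range first. The likeliest cause is primer dimer adding signal at the dilute end, which brings those Cq values forward and flattens the slope. Refit your existing data without the last one or two points, and check the no-template control for a melt peak matching the shoulder. If efficiency falls to 90 to 110% and your samples lie within that range, you can keep the primers. Confirm with five or six fourfold dilutions in triplicate.

If the shoulder appears at the levels you need to measure, lower each primer to 200 nM, then 100 nM, and try an annealing gradient from 58 to 64°C with a hot-start mix. Choose the condition that removes the shoulder with little delay in Cq. A 3 to 4% agarose gel helps distinguish dimer from a short product.

The other candidate is inhibition by reverse transcription carryover at the concentrated end. Tenfold steps should be about 3.3 cycles apart, so if the first gap is the compressed one, drop that point and dilute your cDNA at least 1:10.

Should dimers persist, shifting one primer by two or three bases to break 3′ complementarity is often enough, with a hydrolysis probe as the fallback. Include a no-RT control too, since genomic DNA gives the same rprA product.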